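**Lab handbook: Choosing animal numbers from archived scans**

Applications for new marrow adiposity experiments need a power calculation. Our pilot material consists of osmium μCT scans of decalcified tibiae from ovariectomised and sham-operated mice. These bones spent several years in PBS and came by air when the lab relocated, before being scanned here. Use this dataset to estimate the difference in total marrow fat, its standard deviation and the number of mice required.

1. **Inspect the cortex before contouring, with groups masked.** Brighten the cross-sections and flag split proximal walls with missing or escaping marrow. Such bones read falsely lean, distorting both inputs to the power calculation.
2. **Never pass a bone on distal staining.** That region usually keeps its fat after a proximal rupture.
3. **Count ruptures per group, and compare flagged with intact bones of the same sex and surgery.** Lower proximal and total fat with similar distal fat supports leakage. This check matters because the link to storage and flight rests on thin evidence.
4. **Estimate the total-fat difference, Δ, and standard deviation, s, from intact bones alone.** Pooling can shrink the difference and inflate the spread. Percentages retain the error, since drained space stays in the denominator.
5. **Calculate n ≈ 16s²/Δ² per group.** This gives roughly 80% power at a two-sided 5% level. Wrongly halving Δ would quadruple your animal request.
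6. **Find other pilot data if either group lacks intact bones.** Its values are only lower bounds, with no established correction.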